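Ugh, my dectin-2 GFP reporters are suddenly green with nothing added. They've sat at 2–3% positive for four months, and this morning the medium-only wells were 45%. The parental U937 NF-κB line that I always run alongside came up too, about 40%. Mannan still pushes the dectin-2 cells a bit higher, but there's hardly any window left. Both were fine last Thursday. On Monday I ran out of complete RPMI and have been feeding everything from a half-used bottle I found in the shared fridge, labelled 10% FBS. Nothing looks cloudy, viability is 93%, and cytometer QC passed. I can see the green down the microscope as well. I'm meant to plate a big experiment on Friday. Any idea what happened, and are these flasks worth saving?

My bet is the borrowed medium. Both lines came up after the switch, so something is activating NF-κB independently of dectin-2, probably endotoxin or other bacterial products, which needn't cause cloudiness. A stimulatory FBS lot or an unlabelled additive comes next, then mycoplasma.

Set that bottle aside today. Wash the cells twice and move them into new flasks with fresh RPMI and your usual FBS lot. Send some spent medium for mycoplasma PCR, and keep these cultures apart meanwhile. Thaw an early vial of each line now too.

To confirm, put the thawed parental cells in suspect versus fresh medium overnight. Green only in the suspect medium settles it. If both come up, check shared supplements and repeat once the cells have recovered from thawing.

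The flasks are worth keeping as a backup. GFP lingers, so expect background to fall over two to four days. Bin them if they're mycoplasma positive, show microbial growth or aren't improving by then.

I'd move the big experiment to next week and use the fresh thaws, because days of stimulation can leave U937s tolerant or partly differentiated even after the green fades. If Friday is fixed, go ahead only if background is near 2–3% and a mannan titration set up the night before gives your usual response.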